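S-nitrosocysteine loses its colour as it decays, which makes old stock look safely spent. Yet I read that it can all but abolish receptor responses in brain sections, probably through unidentified breakdown products, making it a misleading negative control.

Control T cells with no engineered receptor can also surprise. Injected where a tumour has been almost entirely removed, they may clear the rest, possibly through sheer numbers, leaving targeted cells no advantage to display. Both yardsticks change the outcome themselves.

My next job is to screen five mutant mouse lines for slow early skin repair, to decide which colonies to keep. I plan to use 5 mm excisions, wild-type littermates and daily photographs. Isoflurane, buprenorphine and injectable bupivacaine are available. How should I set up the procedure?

Every decision will rest on reference animals that have themselves been treated. If that treatment mimics the defect, real defects won't stand out. Wild types injected with bupivacaine could be my spent stock or control T cells, though the resemblance is only one of design. I would discard useful lines.

Local bupivacaine can slow closure for days and flatten a genotype difference, even with everyone dosed and the final closure day unaltered. Other labs don't uniformly find this, so I'll check.

I'll agree on systemic pain relief for all mice with the vet, then randomise a known slow-healing line and its wild types to bupivacaine or saline. If the drug slows the wild types and narrows the gap over days 0–5, it stays out. No line gets dropped for overlapping curves under bupivacaine until I have retested it without.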